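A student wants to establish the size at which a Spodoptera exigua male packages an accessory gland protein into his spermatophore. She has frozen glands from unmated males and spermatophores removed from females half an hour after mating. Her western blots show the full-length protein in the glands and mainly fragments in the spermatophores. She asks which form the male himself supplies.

These bands arise after male secretions mix together and sit inside a female, so either partner could have cut the protein. Distinguishing them requires assembly without her, and she is needed only to start it.

It follows that the student should uncouple pairs after five minutes, let each male finish his spermatophore externally, and freeze it immediately for blotting, extracting with protease inhibitors. She should not presume it is uncut, since cleavage can persist, indicating male enzymes. That evidence concerns a single protein, so she should check hers beside virgin glands.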